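The tail of the protein DLL3 lies inside the cell, while the drug tarlatamab binds outside. I've been reading that lung cancer cells can test negative with a tail antibody although the tumour responds, possibly because splicing alters the tail. Control cell lines give no warning. So a negative speaks only for the patch being recognised.

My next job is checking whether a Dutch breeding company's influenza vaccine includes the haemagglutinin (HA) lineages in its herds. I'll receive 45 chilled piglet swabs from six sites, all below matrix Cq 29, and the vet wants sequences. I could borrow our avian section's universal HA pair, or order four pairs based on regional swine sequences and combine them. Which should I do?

My recognised patches are the primer sites, and an avian control would reassure me as emptily as those cell lines. Here the variation would come from sequence divergence rather than splicing. If a lineage missing from the vaccine also failed to amplify, I might tell the vet that everything was covered.

I'll order the four. Universal HA primers can miss most European pig swabs, even strong ones, probably through poor fit. I need one pair each for avian-like H1, human-like H1, pandemic H1 and H3, giving 180–230 bases across the cleavage site, with minimal degeneracy and close 3′ matches. I'll pool them at 0.2 µM per primer and confirm that a reference of each lineage amplifies before I use the piglet RNA.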